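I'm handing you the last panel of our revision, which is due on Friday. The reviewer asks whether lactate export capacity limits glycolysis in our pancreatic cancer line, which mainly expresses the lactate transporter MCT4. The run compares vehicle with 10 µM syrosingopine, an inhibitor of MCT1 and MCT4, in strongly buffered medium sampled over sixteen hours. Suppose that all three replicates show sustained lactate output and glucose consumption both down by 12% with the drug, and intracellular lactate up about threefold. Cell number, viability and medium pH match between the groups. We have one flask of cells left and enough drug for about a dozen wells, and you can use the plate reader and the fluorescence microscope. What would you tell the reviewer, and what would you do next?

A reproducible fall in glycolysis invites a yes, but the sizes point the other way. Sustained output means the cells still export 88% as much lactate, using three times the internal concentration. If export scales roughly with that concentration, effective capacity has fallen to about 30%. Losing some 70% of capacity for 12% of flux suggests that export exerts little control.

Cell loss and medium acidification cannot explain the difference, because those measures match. But does matched medium pH mean matched cytosolic pH? Lactate leaves with a proton, and the drug might also disturb pH regulation by another route. Phosphofructokinase slows steeply with acidification, so a slight fall inside the cells could plausibly account for the whole 12%. Protons also help drive export, so my 30% estimate depends on a pH we haven't measured.

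I would put the last flask on the microscope, with six vehicle and six drug wells treated as before, and read intracellular pH with a calibrated ratiometric dye such as cSNARF1. In the same wells, I would load 30 mM lactate for five minutes, then switch rapidly to lactate-free solution, maintaining treatment throughout. The initial rate of pH rise, multiplied by buffering capacity from ammonium removal, gives efflux at a matched driving force, and hence relative permeability.

For now I would write, "Syrosingopine reduced glycolytic flux by 12%. This does not establish export limitation, because slight intracellular acidification could produce the same result."

I expect permeability to fall much further than flux, which would support spare capacity, with any acidification a candidate cause of the small loss. A proportional fall at unchanged pH would support limitation. Responses to these inhibitors differ between labs and lines, so the final wording should follow this measurement.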